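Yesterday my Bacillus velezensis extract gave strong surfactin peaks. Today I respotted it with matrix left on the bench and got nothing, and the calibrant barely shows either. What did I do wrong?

My best bet is the matrix. The calibrant has faded too, so the fault is in something both spots share, and your extract is probably fine. Matrix solution left on the bench loses acetonitrile, especially if the cap is loose, and the matrix then precipitates and crystallises poorly on the target. Look for reduced volume or sediment in the tube.

Make a fresh batch. Assuming you use CHCA, dissolve it at about 10 mg/mL in 50% acetonitrile with 0.1% TFA, vortex well and spin down any solids. Mix it 1:1 with extract, spot 1 µL on a clean position and let it dry completely. You should get an even layer of fine crystals.

For the quickest diagnosis, spot the calibrant with old and fresh matrix side by side, and reshoot yesterday's spot if you still have it. If only the old matrix fails, you have your answer. If yesterday's spot works but both new ones fail, suspect the solvents or a dirty patch of target, so clean the plate and use fresh solvents and a new calibrant aliquot. If everything fails, check that you loaded yesterday's method, with positive mode and the same mass range and laser power, that the plate is seated properly and that the vacuum is ready. If those are right, ask whoever runs the instrument to test their own standard.

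Should the calibrant recover without the surfactin, check whether the extract has evaporated, redissolve it in methanol if needed, and spot it neat and diluted tenfold. Look for the sodium adducts near m/z 1030.6, 1044.7 and 1058.7.

In future, keep matrix in small, tightly capped aliquots in the dark, and shoot the calibrant before spotting your samples.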